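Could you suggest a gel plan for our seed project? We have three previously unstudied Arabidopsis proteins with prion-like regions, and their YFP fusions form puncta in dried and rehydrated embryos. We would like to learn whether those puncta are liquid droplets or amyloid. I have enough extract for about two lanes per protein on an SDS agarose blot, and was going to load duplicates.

Spend those two lanes on one unheated and one boiled aliquot, and treat a polymer smear in either as evidence of amyloid. Unheated duplicates could both miss assemblies that enter agarose only after heating, leaving you to mistake a very stable amyloid for a droplet. Support for this behavior is limited and comes from yeast, so the pairs are your check on whether it applies to seeds.

Spin the extracts gently to keep large aggregates. Bring them to 1% SDS and 50 mM DTT, split them, and give the halves seven minutes on the bench or in boiling water. Use 1.8% agarose containing 0.1% SDS, and blot the wells as well. Include a soluble control and a heat-sensitive amyloid, which should become monomer when boiled.

Your own proteins need not do so, because a smear that persists or first appears after boiling points to heat-resistant amyloid. Monomer alone in both lanes is compatible with droplets, though it does not prove them. Back up any smear by checking whether the puncta bind thioflavin T and withstand hexanediol.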